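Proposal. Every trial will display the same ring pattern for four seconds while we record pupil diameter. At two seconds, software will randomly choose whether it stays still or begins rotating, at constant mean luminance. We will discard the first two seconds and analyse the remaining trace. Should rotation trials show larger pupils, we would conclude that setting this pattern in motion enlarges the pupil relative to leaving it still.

Review. An excluded opening period can conceal a difference that fades, as when a transcript held back by a protein synthesis inhibitor catches up before sampling. In pupil work, such a cut can lose the brief constriction to illusions that begins within about half a second.

This requires the conditions to differ during the excluded time. Here they are identical, and the trial type has not even been chosen, so there is no early condition effect to lose. The analysis starts at the moment the manipulation does and covers all of it.

The proposed conclusion would follow. Keep the exclusion, and compare the two trial types within participants from two to four seconds.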